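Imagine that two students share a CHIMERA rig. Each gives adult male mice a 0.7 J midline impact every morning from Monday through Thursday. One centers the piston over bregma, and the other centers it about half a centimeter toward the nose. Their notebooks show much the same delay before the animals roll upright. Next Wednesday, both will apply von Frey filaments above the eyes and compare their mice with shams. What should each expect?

The first should expect clearly lower thresholds, and the second should expect values near sham, even though those hits were closer to the tested skin. A few millimeters can decide whether allodynia appears. Righting tells you about loss of consciousness, which can occur without trigeminal sensitization, so those matching notebooks cannot promise matching pain behavior. If you want the headache phenotype, align the head by external landmarks, aim at bregma, and ink the piston to verify contact. The evidence is still thin, so check your own rig by comparing both sites and sham at equal energy.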